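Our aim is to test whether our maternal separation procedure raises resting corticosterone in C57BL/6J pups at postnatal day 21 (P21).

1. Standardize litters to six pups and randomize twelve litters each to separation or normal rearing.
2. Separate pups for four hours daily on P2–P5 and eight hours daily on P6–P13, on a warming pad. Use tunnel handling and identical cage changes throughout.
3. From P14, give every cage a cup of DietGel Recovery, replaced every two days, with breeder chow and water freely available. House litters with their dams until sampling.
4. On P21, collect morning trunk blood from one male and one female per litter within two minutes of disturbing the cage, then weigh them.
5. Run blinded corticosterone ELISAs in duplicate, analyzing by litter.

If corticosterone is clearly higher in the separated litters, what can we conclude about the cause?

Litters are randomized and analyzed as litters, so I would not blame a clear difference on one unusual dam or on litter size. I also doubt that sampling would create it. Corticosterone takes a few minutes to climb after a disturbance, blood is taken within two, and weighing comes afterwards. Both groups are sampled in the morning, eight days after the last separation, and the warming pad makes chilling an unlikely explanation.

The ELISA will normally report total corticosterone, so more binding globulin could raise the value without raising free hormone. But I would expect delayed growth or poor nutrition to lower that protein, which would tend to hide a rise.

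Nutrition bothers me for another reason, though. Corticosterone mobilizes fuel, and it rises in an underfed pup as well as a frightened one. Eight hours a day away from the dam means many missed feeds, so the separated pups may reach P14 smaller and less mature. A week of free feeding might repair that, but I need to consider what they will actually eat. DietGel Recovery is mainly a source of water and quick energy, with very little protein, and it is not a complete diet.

Would any pup have to live on it? If the separated litters were weaned at P14 onto gel alone while controls kept nursing, a week of poor nutrition could raise corticosterone whatever the earlier separations had done. Here, though, every litter stays with its dam until sampling, and breeder chow is freely available. Even a small pup that is slow to manage pellets can still nurse. The gel is only a supplement, offered on the same schedule to both groups, so I see no reason to change it.

The feeds missed before P14 are part of what separation does to a pup. They might help explain how the procedure works, but they cannot provide a rival explanation for a difference between randomized groups.

I would run the outline as written. If corticosterone is clearly higher in the separated litters, I would conclude that the separation procedure raises resting morning corticosterone at P21. That conclusion applies to the procedure as a whole, including both lost contact and interrupted nursing, which is what you set out to test.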